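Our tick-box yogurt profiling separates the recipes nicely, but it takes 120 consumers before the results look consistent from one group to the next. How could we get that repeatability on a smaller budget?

I'd use 20 to 30 briefly trained people, each ticking every yogurt in duplicate. Much of the noise comes from consumers using words differently, and an hour or two with references for terms such as chalky, creamy and sour reduces that. Keep 15 to 20 terms, merge synonyms, balance serving order, and standardize temperature, stirring and product age.

Before recruiting, draw repeated pairs of groups of 30, 45, 60 and 80 from your existing data, with replacement, and compare their product maps. An RV coefficient around 0.9 is a reasonable target. Check the key terms individually too, since RV flatters small product sets. You may find that only rare terms or two similar recipes need all 120 people.

The alternatives depend on your purpose:

- If you need consumer perceptions, try 60 to 80 people answering yes or no to every term, which discourages skimming.
- If recipes differ mainly in intensity, have people rate ticked terms as low, medium or high, though the gain is often modest.
- If you profile frequently, 8 to 12 fully trained assessors can repay their training cost.

Run the smaller panel on recipes you've already profiled before switching, and include a blind duplicate to show the noise. Liking scores will still need around 100 untrained consumers, so save those for the finalists.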